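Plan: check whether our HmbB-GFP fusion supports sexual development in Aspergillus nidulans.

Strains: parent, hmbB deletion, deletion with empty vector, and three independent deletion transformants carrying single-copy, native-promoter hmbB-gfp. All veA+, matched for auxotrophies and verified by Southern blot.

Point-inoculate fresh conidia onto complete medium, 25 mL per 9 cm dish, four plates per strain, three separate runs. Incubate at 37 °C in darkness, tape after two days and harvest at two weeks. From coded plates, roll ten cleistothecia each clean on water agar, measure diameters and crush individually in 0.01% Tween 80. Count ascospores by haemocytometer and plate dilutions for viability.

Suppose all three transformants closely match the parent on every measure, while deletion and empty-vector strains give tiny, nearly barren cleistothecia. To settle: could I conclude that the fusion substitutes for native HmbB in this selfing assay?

A complementation test depends on the deletion having a clear defect and on the scored structures carrying the intended genotype. Both conditions appear to hold here. Aspergillus nidulans is self-fertile, so a pure colony makes cleistothecia without a partner that could supply native HmbB. The veA+ background, darkness and restricted air exchange favour sexual development, and two weeks should allow the parent ample time to produce mature ascospores.

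Nutritional markers can strongly affect fertility in this fungus, so restoring one during transformation could imitate rescue. Your matched auxotrophies and nearly barren empty-vector strain argue against that. A suppressor mutation or favourable insertion site is also unlikely to explain the same result in three independent transformants. Single-copy integration under the native promoter makes it less likely that heavy overexpression is disguising a poorly functioning protein.

The measurements could mislead if conidia or Hülle cells were counted as ascospores, but rolling each cleistothecium clean addresses this. Fruiting bodies can also look normal while containing few or dead spores, which your counts and viability plating would reveal. Selecting ten per plate does not measure total cleistothecium production, so the result concerns their size and fertility. Modest selection bias would hardly turn a nearly barren phenotype into a match with the parent on every measure.

The tag could interfere with mitochondrial import or DNA binding, but interference severe enough to matter here should appear as incomplete rescue. Likewise, any lasting mitochondrial damage inherited from the deletion recipient would work against rescue. Some GFP might be cleaved from the protein, as with any fusion, but nothing stated suggests this. It would matter chiefly if you went on to treat fluorescence as the location of active HmbB, which is a separate claim from the construct replacing the native gene.

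I would go ahead as planned. Given those results, you could conclude that the hmbB-gfp fusion substitutes for native hmbB in this selfing assay, and I am confident that the risk of a misleading rescue is low.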